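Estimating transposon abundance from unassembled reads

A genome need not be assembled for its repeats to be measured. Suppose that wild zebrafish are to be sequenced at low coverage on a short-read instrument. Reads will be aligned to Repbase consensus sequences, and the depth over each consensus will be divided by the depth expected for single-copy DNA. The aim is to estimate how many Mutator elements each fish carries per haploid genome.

The word "Mutator" enters this calculation only through the library's labels. Depth measures how abundant a sequence is, whatever it happens to be called. In zebrafish, the nominally autonomous Mutator entries have badly broken reading frames and do not align with transposases of Mutator-like elements (MULEs). Summing their depths can therefore suggest a large population with no confirmed member, and deeper sequencing will not help.

Classification must be settled on the consensuses first. Search their six-frame translations against a trusted panel of diverse MULE transposases and those of other superfamilies, including hAT and P. Exclude the tested entries from the panel. Withheld intact and decayed MULEs serve as controls, since a search that misses them cannot refute a label.

A family qualifies if its catalytic DDE domain is closest to MULEs, or if shared termini, supported by target site duplication length, clearly tie it to a validated family. Clear matches to other superfamilies are reclassified. For each fish, sum normalised depth over qualifying families only, and tabulate the unresolved families as unconfirmed. Where no family qualifies, report "none confirmed".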